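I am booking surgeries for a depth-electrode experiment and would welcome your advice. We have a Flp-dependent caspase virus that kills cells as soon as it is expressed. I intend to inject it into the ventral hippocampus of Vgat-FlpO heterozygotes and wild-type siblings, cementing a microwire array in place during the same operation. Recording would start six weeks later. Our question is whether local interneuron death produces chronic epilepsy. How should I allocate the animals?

Put most of your animals into two carrier groups, one of which keeps its interneurons. Vgat-FlpO heterozygotes can have spontaneous seizures after injection and implantation alone, sometimes about as often as mice ablated weeks earlier. Your comparison could look convincing even if the caspase added nothing. The evidence is sparse and comes from cortical electrodes, and the insertion, surgery or a colony mutation could each contribute. This plan measures the background with your own arrays.

1. Randomize carrier littermates to caspase or a Flp-dependent reporter virus, matching dose, coordinates and implant. This is the primary comparison. Present wild-type siblings separately.

2. Recognize that your schedule allows no clean baseline, because cells will die while the mice recover. The reporter group is therefore essential.

3. If possible, switch to ablation that you can trigger later, such as a virally expressed diphtheria toxin receptor. Controls then become receptor carriers given saline and reporter carriers given toxin. Allow two weeks of recovery and at least one week of continuous baseline video-EEG. The chance of seeing no seizures is exp(−rT) for r daily seizures over T days, or higher with clustering. A mouse seizing weekly would look clear in about a third of one-week baselines.

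4. Record through cell loss and for at least four weeks afterward. With caspase, start as soon after surgery as welfare permits. Analyze week by week, since waiting six weeks could miss the strongest effect.

5. With baselines, calculate the mean change in daily seizures in ablated carriers minus that in control carriers. Without them, compare the randomized groups' weekly rates directly.

6. Check controls for drift and, where possible, whether starting frequency predicts the response.

If carriers seize before ablation, claim no more than worsening. Confirm cell death histologically, but do not treat that as proof of cause. Remember too that prolonged early seizures may help produce the late ones.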